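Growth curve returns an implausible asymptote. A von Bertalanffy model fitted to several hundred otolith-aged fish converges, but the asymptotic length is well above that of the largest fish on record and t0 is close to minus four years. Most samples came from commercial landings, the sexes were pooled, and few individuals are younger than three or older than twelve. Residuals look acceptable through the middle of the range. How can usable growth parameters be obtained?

The data probably don't constrain either end of the curve, so you need small fish or outside information to anchor it. Commercial gear and size limits select the fastest-growing young fish, which flattens the curve, pushes t0 negative and lowers K. With few old fish, L∞ is then free to climb, even though the middle fits well.

As a quick diagnosis, refit with t0 fixed at zero. If L∞ becomes sensible, the young end is the main problem. Don't report that as the final fit, since it can bias K and understates uncertainty.

1. Add juveniles from surveys, bycatch or small-mesh sampling, aiming for 20 to 30 per age at ages zero to two. Use fractional ages and one length type. Search archives for old fish as well, choosing heavy otoliths rather than just long fish.
2. Fit the sexes separately and compare by AIC or likelihood ratio. If the larger sex dominates the older ages, a pooled curve may never level off.
3. Account for selection with a likelihood truncated at the legal size, or use a known selectivity curve. Let the variance increase with length.
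4. Reread the largest fish from thin sections, because missed edge zones can hide the plateau.
5. If new samples are impossible, use a Bayesian fit parameterized with length at age zero. Center that prior on hatching or settlement size, and base the L∞ prior on comparable stocks, with a CV of about 10 to 20%. Remember that L∞ is a mean, so it usually lies below the record length.

Your existing otoliths can also supply back-calculated lengths at ages one and two. Fit these with a random effect for fish, and expect some remaining bias toward fast growers.

Accept the result if it predicts realistic juvenile lengths and changes little when you vary the priors or drop the oldest few fish. If it stays unstable, report mean length at age for ages three to twelve, or estimate growth within the assessment model alongside selectivity. Don't derive natural mortality from the current K.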